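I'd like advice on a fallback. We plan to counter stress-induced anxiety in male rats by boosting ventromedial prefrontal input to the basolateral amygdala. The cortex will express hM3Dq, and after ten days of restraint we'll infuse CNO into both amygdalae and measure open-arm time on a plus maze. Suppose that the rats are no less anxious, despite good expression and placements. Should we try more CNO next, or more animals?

Both options assume that you're pushing the right way and merely need to push harder or look more closely. Yet your drug goes to terminals, while the grounds for expecting excitation come from cell bodies. What makes one region of a neuron fire need not make another release more transmitter, and if the sign is wrong, scaling up won't reliably correct it.

In your projection, terminal hM3Dq activation can lower evoked transmission to about two-thirds of baseline. This rests on sparse slice evidence, has no known mechanism and isn't consistent across labs, so in living rats it's only a suspicion. But you could end up abandoning a sound hypothesis without ever having boosted the pathway.

Your next experiment, ideally run before any stress cohort, should establish which way transmission moves. Allow six weeks for co-expression of channelrhodopsin and hM3Dq. In amygdala slices, record light-evoked currents of about 100 pA at −70 mV in picrotoxin, before and during 10 μM CNO, alongside channelrhodopsin-only controls. If the currents grow, revisiting dose and group size makes sense. If they don't, move to optogenetic terminal stimulation or to activating the cell bodies of retrogradely targeted neurons. Either may recruit collaterals, so validate your choice before returning to the maze.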